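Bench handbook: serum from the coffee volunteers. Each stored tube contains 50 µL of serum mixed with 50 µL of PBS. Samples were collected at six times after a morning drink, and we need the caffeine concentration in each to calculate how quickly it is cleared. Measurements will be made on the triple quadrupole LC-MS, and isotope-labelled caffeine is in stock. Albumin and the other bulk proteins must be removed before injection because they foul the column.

Use the ordinary protein crash with three volumes of acetonitrile, and take the PBS-diluted samples as they are.

The diluent matters when the analyte is a small protein that must stay dissolved while albumin precipitates. Added salt makes such proteins drop out at lower solvent percentages, so that job calls for plain water and about 60% acetonitrile. Caffeine is a small molecule that remains soluble in this mixture with or without PBS. No protein needs to be saved.

1. Thaw and mix each tube, because freezing leaves solutes unevenly distributed.
2. Prepare calibrators and controls in caffeine-free serum, diluted with an equal volume of PBS to match the samples. Check the blank serum first, since donor serum often contains caffeine.
3. Add 10 µL of labelled caffeine working solution to each 100 µL sample. Adding it now lets it track both extraction losses and ion suppression.
4. Add 330 µL of cold acetonitrile and vortex for 30 seconds. This gives 75% solvent, which precipitates the bulk of the protein.
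5. Centrifuge at 12,000 × g for 10 minutes so that the pellet is firm enough to pipette around.
6. Transfer a fixed volume of supernatant and dilute it with aqueous mobile phase to approximately the starting composition of the gradient. Injecting strong solvent can distort the peak.
7. Read concentrations from the calibration curve using the ratio of caffeine to labelled caffeine. If calibrator values refer to undiluted serum, apply no further dilution factor, because they have been treated just like the samples.

Accept the batch when the blanks and controls meet the usual limits. Then plot the natural logarithm of concentration against time for the elimination phase. The negative of the slope is the elimination rate constant k, and the half-life is 0.693/k.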